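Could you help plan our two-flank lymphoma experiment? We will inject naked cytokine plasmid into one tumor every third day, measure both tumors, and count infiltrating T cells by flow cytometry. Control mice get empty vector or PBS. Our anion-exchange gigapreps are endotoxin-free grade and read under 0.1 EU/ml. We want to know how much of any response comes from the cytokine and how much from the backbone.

Repurify both plasmids first. Otherwise, vector versus PBS measures the backbone plus any bacterial immunostimulants your endotoxin assay overlooks, and these might also boost the cytokine's effect. Use endotoxin-free materials throughout.

1. Combine Triton X-114 with ten volumes of TE, pH 8.0. Leave it six hours at 4°C and overnight at 37°C, then recover the lower layer. Complete three rounds.
2. Prepare 0.8 mg/ml plasmid in TE with 0.3 M sodium acetate, pH 5.2, reserving some untreated vector.
3. Vortex with 0.03 volumes of detergent, ice for 15 minutes, and hold at 37°C for ten. Centrifuge for two minutes at 400 × g, unrefrigerated. Carry the upper phase forward, making three passes altogether.
4. Pellet the DNA with 0.7 volumes of isopropanol, wash with cold 70% ethanol, redissolve in TE, and dilute in PBS.
5. Pilot PBS, reserved vector and extracted vector at equivalent dose and supercoiling, comparing growth on both flanks. Evidence is sparse even for injected tumors, so this check matters.

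Activity lost on extraction suggests contamination. Investigate DNA sensing for whatever remains, and judge the cytokine against extracted vector.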